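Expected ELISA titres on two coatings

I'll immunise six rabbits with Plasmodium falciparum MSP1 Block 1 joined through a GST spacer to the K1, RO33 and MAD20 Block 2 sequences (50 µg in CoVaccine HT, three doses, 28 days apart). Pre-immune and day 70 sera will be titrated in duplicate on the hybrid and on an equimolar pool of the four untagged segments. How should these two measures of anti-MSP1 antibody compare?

I'm picturing what a rabbit B cell meets in the draining node. It sees short, largely flexible MSP1 segments attached to GST, which I take to be glutathione S-transferase, a folded, foreign, strongly immunogenic protein of about 26 kDa. GST-specific cells capture the hybrid, get T-cell help and expand with each dose. At day 70, two weeks after the last boost, their antibodies should be abundant and will bind the hybrid coating. Pre-immune serum cannot correct for them.

I also wonder about the artificial junctions. They could attract antibodies, but a few short seams would have to be unusually dominant to rival a whole GST domain, so I expect a minor contribution. Then, on the plate, small free segments may adsorb poorly or lose accessible epitopes, which could lower the pool's titre appreciably even at equal molarity.

I therefore expect higher titres on the hybrid, perhaps severalfold as a rough guess, with pre-immune sera near background on both. The hybrid titre measures anti-GST as well as anti-MSP1, so the two are not equivalent. I would use the pool for anti-MSP1, after confirming that its segments coat, add a GST-only coating, and retitrate on the hybrid after absorbing the sera with GST.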